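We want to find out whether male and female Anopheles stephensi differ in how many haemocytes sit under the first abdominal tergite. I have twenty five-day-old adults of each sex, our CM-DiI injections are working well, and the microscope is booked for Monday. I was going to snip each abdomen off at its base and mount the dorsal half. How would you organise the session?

Leave the abdomen attached and do your counting through the dorsal cuticle of the whole insect. Snipping at the base damages flight muscle, letting it take in CM-DiI and shine over the very cells you want.

On Monday, stagger the injections so that each adult can be viewed promptly after labelling. Chill it, restrain it belly down without flattening the thorax, and ease the wings off the first tergite. Record the labelled cells inside that tergite's edges. Handle the sexes identically, and check that cuticle darkness does not make one harder to score.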